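In lysates of mouse NSC-34 cells, EGFP-tagged human SOD1 runs too close to endogenous mouse SOD1 on 7.5% Tris-glycine native gels for accurate densitometry. Reusing an EGFP imaging construct for zymography, which detects activity as clear bands in a stained gel, can therefore mislead. Both enzymes produce clearing, so any host activity within the band you measure is credited to the fusion. A fluorescence scan hides the problem because it does not show mouse SOD1.

**What should I use instead?**

Use SOD1-tdTomato, whose activity bands can be distinguished from mouse SOD1 and quantified. This recommendation rests on practical use rather than a direct comparison of the tags' accuracy, and does not establish that tdTomato leaves activity or dimerization unchanged.

Use a 4.5% stacking and 7.5% resolving gel, both at pH 8.8, and include an untransfected control. Run at 60 V for 30 minutes, then 125 V for 2.5 hours, at 4°C. Scan fluorescence, then stain the same gel for activity. Divide the fusion's clearing by its corresponding fluorescence, excluding the mouse band.

**Why doesn't EGFP's extra mass separate the bands?**

There are two untested explanations. Charge and shape may offset the added mass. Alternatively, similar size may be enough: the nearby band could be the fusion monomer, roughly 40 kDa, running beside the mouse dimer, roughly 30 kDa. The advice is the same either way.

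**Does this apply to my system?**

The problem is established for human SOD1 with C-terminal EGFP in soluble NSC-34 lysates on this gel system. Other cells, tissues, tags or gel conditions may also give overlap.

**How do I check?**

With other samples, tags or gels, run equal loads of transfected and identically treated untransfected lysate side by side. Overlay the fluorescence and activity images, exposing enough to locate faint fusion monomers. If clearing in the untransfected lane reaches any fusion position you will measure, try tdTomato or different gel conditions and recheck. If that lane shows a host band but stays at background at those positions, keep your tag. If no host band appears, troubleshoot loading and staining first. This check detects overlap without identifying its cause.

**When is EGFP still right?**

Keep EGFP for imaging and denaturing anti-GFP immunoblots, where mouse SOD1 is not detected, and for zymography of purified fusion protein free of host SOD1. For zymography of NSC-34 lysates, choose tdTomato.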